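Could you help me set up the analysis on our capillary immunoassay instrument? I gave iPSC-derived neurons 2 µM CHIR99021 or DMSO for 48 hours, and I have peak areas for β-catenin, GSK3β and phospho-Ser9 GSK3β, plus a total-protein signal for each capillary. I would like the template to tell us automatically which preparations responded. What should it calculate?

Use the total-protein signal as your reference, and leave out any requirement that GSK3β peaks agree. That peak looks like a natural internal standard, but CHIR99021 can reduce the kinase's abundance along with its activity. This happens in SH-SY5Y cells after 24 hours at 10 µM, and a capillary will register such a loss just as a membrane does.

Have the template divide each peak area by its capillary's total-protein signal, then divide by the corresponding DMSO value. Call a preparation responsive when β-catenin is up and loading is similar.

Display phospho-Ser9 for information only, since inhibition does not depend on it. Put any phospho/total column beside both normalized signals, because a shrinking GSK3β peak can lift the ratio with no extra phosphoprotein.

Choose a β-catenin threshold outside the DMSO scatter using several independent preparations, preferably verified by AXIN2 induction. Confirm that these pass and DMSO-only pairs fail. Those runs will also show whether your neurons lose GSK3β, which is neither guaranteed nor predictable in size.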